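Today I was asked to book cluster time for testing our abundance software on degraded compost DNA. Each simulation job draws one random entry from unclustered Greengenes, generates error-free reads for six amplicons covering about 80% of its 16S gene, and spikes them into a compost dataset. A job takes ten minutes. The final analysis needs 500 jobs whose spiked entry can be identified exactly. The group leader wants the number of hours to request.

The booking depends on the fraction of entries that are unique, p. If I equated that with coverage, I would run 625 jobs and get only about half the usable results we need. Greengenes contains so many near-identical sequences that most entries have a neighbour matching every base we read. Six regions shrink those groups greatly, but only about 40% of entries end up alone.

For a 99% chance of 500 usable jobs, I need the smallest N with Np − 2.33√(Np(1−p)) ≥ 500. Taking p = 0.39 gives about 1,390 jobs. That rate rests on one panel and one database, and the formula covers only sampling luck, so I will provisionally use 0.35. That means about 1,555 jobs, or 260 hours.

Before confirming, I will count p by running in silico PCR on the whole database, keeping the read-covered bases without primers, and grouping entries that match in every region, with failed amplification as its own state. Amplified singletons divided by all entries gives p. Checking only among my drawn entries would hide most of their lookalikes.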